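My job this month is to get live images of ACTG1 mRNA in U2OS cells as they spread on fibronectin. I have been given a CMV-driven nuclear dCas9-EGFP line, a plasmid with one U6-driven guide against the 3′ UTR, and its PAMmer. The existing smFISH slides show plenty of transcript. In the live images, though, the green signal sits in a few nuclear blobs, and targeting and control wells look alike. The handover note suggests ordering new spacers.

Those blobs are probably nucleoli, where dCas9 goes when it has no guide. One U6 promoter may simply be losing to CMV, and new spacers would inherit the same problem. I will raise the guide-to-protein ratio first.

1. I will repeat the entire unit six times on one plasmid, including promoter, current spacer, scaffold and Pol III terminator. A better scaffold alone may not suffice. Separate CMV-mCherry with a polyadenylation signal will identify transfected cells.

2. I will use unique linkers for Gibson assembly, propagate in recombination-deficient bacteria and check that no repeats have dropped out. I also need one-copy and three-copy plasmids, with non-targeting partners for every size.

3. I can start in this line while preparing Tet-On dCas9 to cut background. There I will try about 1 µg/mL doxycycline 12 hours ahead of transfection, tuning for detectable nuclei and dark cytoplasm without guide.

4. I will image about 24 hours after adding plasmid and PAMmer. Omitting the PAMmer would give only partial relocation.

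5. For about 100 red cells per condition, my readout will be (mean cytoplasmic intensity − background)/(mean nuclear intensity − background). I expect it to increase with copies and beat the matched controls. This also tests my diagnosis, which rests only on localization. The evidence covers few transcripts, and six may not be the best number.

6. Before trusting the pattern, I need overlap with smFISH, weaker signal with a PAM-proximal mismatch, and unchanged ACTG1 RNA and protein. A distal mismatch might still bind, making it a poor control.

If we later chase a scarce message, I can switch to inducible dCas9 bearing 24 SunTag epitopes and scFv-sfGFP, both sent to the nucleus. Three sites, with two cassettes and a PAMmer apiece, would bring up to 72 fluorophores.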